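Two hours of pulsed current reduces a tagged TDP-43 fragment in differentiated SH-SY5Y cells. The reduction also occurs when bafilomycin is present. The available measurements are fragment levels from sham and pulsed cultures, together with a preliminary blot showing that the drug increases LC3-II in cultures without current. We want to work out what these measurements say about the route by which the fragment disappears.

LC3-II reflects formation minus removal. Blocking removal therefore creates an excess, D = normalized LC3-II with drug − normalized LC3-II with vehicle. The preliminary blot establishes only D(sham), whereas excluding autophagy requires a block during pulsing. Sparse evidence indicates that pulsing can nearly eliminate the excess, so D(pulsed) needs its own measurement. Accumulation may resume afterward, so keep the drug on and collect all four groups at the final pulse. An unchanged drug response predicts R = D(pulsed)/D(sham) ≈ 1. If R is much smaller, beyond replicate error, the block is unverified and autophagy remains possible.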